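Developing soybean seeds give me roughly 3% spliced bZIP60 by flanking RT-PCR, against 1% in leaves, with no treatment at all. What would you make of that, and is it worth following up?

It's worth one modest follow-up, but either figure could be background. Flanking PCR can make a small spliced-size product from unspliced bZIP60, probably because of its double hairpin. Check this in soybean by running genomic DNA replicates alongside, at similar target input. Dilute templates too, since a saturated unspliced peak inflates percentages, and allow for heteroduplexes. Trust only values three standard deviations above the genomic mean, corrected as 100 × (f − b) / (1 − b), with f and b the sample and genomic spliced fractions.

Filling seeds push large amounts of storage protein through the ER, so some IRE1 activity makes sense. If the signal survives, I'd run splice-specific qPCR, normalised to total bZIP60, on four plants at early, mid and late seed fill, freezing tissue immediately. Include DTT-treated tissue as a positive control and an unspliced template to check primer specificity, and make sure the primers suit soybean's duplicated gene copies. Measure BiP and PDI alongside.

If splicing tracks storage protein synthesis and those targets rise too, pursue it, separating cotyledon from seed coat because whole seeds could dilute a local signal. If it stays low and flat, I'd leave it.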